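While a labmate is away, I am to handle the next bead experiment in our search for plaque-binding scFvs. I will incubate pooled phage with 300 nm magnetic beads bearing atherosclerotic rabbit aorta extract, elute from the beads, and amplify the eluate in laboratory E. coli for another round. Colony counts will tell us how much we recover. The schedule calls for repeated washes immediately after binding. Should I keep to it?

These are the beads on which I would postpone washing in a flow screen of untitred clones. In that assay, spinning ahead of anti-pVIII increases nonspecific fluorescence at around 10^9 to 10^10 pfu/mL, and a generous producer can resemble a binder. Adding the antibody before any spin or wash keeps that fluorescence down.

Nothing gets stained in this job, however. The phage will be eluted and grown, which makes it a panning round. Whatever explains the staining effect, I have no antibody step to move the wash behind. Any infective particle left in the tube can be amplified, so unbound phage would contaminate the output and dilute the enrichment. Washing is how the selection happens.

My steps will be the ordinary ones:

1. I'll block the beads and the phage pool, saving a little of the input for titring.
2. I'll mix them for the binding time given in our schedule.
3. As soon as binding ends, I'll collect the beads and discard the liquid containing free phage.
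4. I'll carry out all the scheduled washes, resuspending fully each time and moving to a fresh tube for the last so that phage stuck to the plastic stay behind.
5. I'll elute with our usual reagent, neutralising if it requires that, and infect log-phase E. coli.
6. I'll plate dilutions on selective agar, count colonies and divide total output by total input to obtain the recovery.
7. I'll grow the remaining cells, store a glycerol stock and rescue phage for the following round.

The order of antibody and wash will become relevant when we pick single clones and stain them for the cytometer. For this round, I'll follow the schedule and wash thoroughly straight after binding.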